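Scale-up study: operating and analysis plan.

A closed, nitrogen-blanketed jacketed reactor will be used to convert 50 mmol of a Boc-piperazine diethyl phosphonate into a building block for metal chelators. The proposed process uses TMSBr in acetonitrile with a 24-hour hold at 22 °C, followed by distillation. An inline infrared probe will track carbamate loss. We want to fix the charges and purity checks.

Cleavage will liberate 100 mmol of ethyl bromide, which can alkylate the exposed nitrogen during the hold, even with no base present. Distillation cannot repair that. We will charge 3-mercaptopropyl silica (175 mmol of thiol) as a trap together with triethylamine (175 mmol), never the base alone, before dosing 400 mmol of TMSBr at 0 °C. These charges are unproven for piperazines, so a small portion goes first. Following filtration, hydrolysis and desalting, LC-MS and proton NMR will test for N-ethyl product, which carbamate loss cannot reveal.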